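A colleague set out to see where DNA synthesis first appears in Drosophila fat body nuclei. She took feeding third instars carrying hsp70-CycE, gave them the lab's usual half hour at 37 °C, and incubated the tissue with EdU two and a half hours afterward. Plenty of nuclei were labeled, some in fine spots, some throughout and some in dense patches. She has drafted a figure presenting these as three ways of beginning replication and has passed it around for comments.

The three classes could simply be successive stages of S phase. In salivary glands, this transgene brings nuclei in slowly and out of step after 37 °C, likely because they escape a transcriptional shutdown at different moments. Even universal labeling would not show that they started together. Feeding larvae also contribute natural endocycles.

She should repeat the experiment with a 30-minute pulse at 35 °C, choosing animals that will soon pupate and letting them recover at room temperature. In glands, that puts entry between about 70 and 90 minutes after heating ends. The benefit is untested in fat body, so these settings are only a starting point.

To find out, she should run both temperatures and an unheated, stage-matched group, collecting every ten minutes from 60 to 100 and later if necessary, though not beyond three hours. Each sample needs 7 to 10 minutes in 4 µM EdU followed by prompt fixation. Glands from the same animals provide a positive control. The figure should wait until she can see which patterns appear first above the unheated background.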